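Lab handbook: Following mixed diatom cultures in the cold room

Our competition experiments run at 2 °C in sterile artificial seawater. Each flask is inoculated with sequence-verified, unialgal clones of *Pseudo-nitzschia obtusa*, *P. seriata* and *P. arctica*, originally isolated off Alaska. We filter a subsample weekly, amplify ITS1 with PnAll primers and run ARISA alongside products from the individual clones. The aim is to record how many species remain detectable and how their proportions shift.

Count the species and divide by the total peak signal in the usual way. Extra sorting is needed in polar field samples, where PnAll also amplifies *Fragilariopsis oceanica* at 190 bp and unknown peaks may come from other genera. These flasks contain only verified *Pseudo-nitzschia* in a sterile medium, so there is no such signal to remove.

1. Calibrate sizes with the single-clone products. Apparent lengths can be off by a few bases, and the offset must be measured on our own instrument.

2. Bin at 1 bp and apply the same detection threshold throughout. A threshold that changes between weeks can make a rare species seem to come and go.

3. Label the peaks from the clone traces, which provide a direct reference. Expect *P. obtusa* at 147 bp, *P. seriata* at 150 or 151 bp and *P. arctica* at 178 bp.

4. Record the number of species detected. If both *P. seriata* peaks appear, count them once, because they are genotypes of one species.

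5. Divide each species' peak height by the sum of all sample peak heights. Every product belongs to the genus, so the total is the correct denominator. If a successful run has no peaks, record zero richness and leave the proportions undefined.

6. Inspect the blanks and occasionally confirm products by sequencing. This routine check catches mislabeled stocks and carryover between flasks.

7. Report the results as proportions of amplified ITS1 copies, stating the threshold used. Copy number and amplification efficiency can differ among clones, so check against mixtures of counted cells before making claims about cell numbers.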